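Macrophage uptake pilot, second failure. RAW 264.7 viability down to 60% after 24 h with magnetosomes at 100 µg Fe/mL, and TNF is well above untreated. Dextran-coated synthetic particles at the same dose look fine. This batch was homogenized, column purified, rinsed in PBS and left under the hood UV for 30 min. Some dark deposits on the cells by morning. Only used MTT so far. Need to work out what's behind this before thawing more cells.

My best bet is endotoxin for the TNF, with aggregation contributing to the low MTT signal. These come from Gram-negative cells, and neither PBS rinses nor UV will reliably remove LPS. The deposits suggest settling, so the cells probably received far more iron than with the dextran particles. Live bacteria are also possible, since UV barely penetrates a dark suspension.

Before thawing anything, I'll run an LAL or recombinant factor C assay with a spike recovery control, and check sterility on agar and in antibiotic-free medium. I'll also incubate particles overnight in complete medium, look for clumps and run cell-free MTT. Particle absorbance usually inflates apparent viability, so I can't dismiss the 60% as an artefact.

If endotoxin is high, I'll repurify with endotoxin-free buffers, EDTA washes and a sucrose cushion. Unlysed magnetotactic cells follow the magnet and can cross the cushion, so I'll first check by microscopy and homogenize again if any remain. The fallback is stripping the membrane and recoating, although that changes the particle I'm studying. Growth means a fresh aseptic batch, while clumping calls for brief bath sonication and dispersal in serum before dosing.

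Then I'll test 10, 30 and 100 µg Fe/mL at 4 and 24 hours, with live/dead imaging. Particles and an LPS control will each run with and without 10 µg/mL polymyxin B. Lower TNF would implicate LPS, though incomplete blocking wouldn't exclude it.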